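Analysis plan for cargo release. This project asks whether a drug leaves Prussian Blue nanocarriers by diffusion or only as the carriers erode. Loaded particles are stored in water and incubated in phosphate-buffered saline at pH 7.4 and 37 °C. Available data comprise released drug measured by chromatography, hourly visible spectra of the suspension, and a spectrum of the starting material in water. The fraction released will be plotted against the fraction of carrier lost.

The starting spectrum was recorded in water, whereas all later spectra were recorded at pH 7.4. That transfer moves the Prussian Blue band to shorter wavelengths and cuts its height by about 20% within seconds, through a reversible equilibrium. Scored as erosion, this step would coincide with any early burst of drug and could make diffusion look like release caused by carrier breakdown.

Carrier loss will therefore come from new incubations, with drug release sampled alongside.

1. Each replicate will be mixed into prewarmed saline buffer and scanned within one minute to define its own 100% value, A0.
2. All absorbances will be taken at the peak found in that scan and corrected with a warm buffer blank.
3. The fraction lost will be calculated as 1 − At/A0, where At is the absorbance at each sampling time.
4. The pH will be logged to confirm that it stays constant.

The existing series will not be rescued with a fixed correction, because the step varies among formulations. Conclusions about mechanism will acknowledge that absorbance is only a proxy for intact carrier.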